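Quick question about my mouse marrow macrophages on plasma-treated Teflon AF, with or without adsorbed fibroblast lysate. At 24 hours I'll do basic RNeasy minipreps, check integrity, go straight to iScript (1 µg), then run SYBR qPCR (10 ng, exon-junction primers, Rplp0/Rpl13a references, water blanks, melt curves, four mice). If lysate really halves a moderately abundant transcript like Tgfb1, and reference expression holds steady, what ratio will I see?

I notice there's no DNase step, so some genomic DNA will reach the qPCR, and water blanks won't reveal it. Exon-junction primers should largely exclude the Tgfb1 gene itself. Rplp0 and Rpl13a have processed pseudogenes, however, which lack introns and could give products with indistinguishable melt curves.

How much could that contribute? Even if DNA were a generous 5% of the 10 ng input, I'd have 0.5 ng, or roughly 170 haploid genomes. Allowing ten amplifiable pseudogenes gives under 2,000 templates, against roughly hundreds of thousands of cDNA copies for these abundant references. That is around 1% or less, and similar in both conditions. Tgfb1 should supply thousands to tens of thousands of copies, while shifting its ratio from 0.5 to just 0.6 would require background equal to a quarter of the control signal. Junction primers make that very unlikely.

I'd expect a lysate-to-control ratio of about 0.5, meaning Tgfb1 comes up about one cycle later after normalization, assuming near-doubling efficiency. Genomic carryover should be too small to change that noticeably.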